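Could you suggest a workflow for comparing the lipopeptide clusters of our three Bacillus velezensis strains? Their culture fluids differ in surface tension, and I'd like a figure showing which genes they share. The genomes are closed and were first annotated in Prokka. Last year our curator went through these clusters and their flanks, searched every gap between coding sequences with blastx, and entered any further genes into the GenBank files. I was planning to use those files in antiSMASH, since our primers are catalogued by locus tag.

Yes, use those files. I would advise differently for untouched Prokka output, because its default settings discard a coding sequence that overlaps a predicted RNA, even an unconvincing antisense tRNA. antiSMASH then shows the gene as missing, and the remedy is to let it call genes from the plain assembly.

Your curator, however, has searched every gap between coding sequences in the regions you are comparing. A conserved gene discarded that way would have been sitting in one of those gaps and would now be in your files. Starting over would only cost you the curation.

Run this for each strain:

`antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir Bv1_clusters Bv1_curated.gbk`

Next, line up the clusters by protein similarity and gene order, and label the figure with your current tags. Distinguish intact genes from interrupted ones, and back up any claimed absence with the customary tblastn search. You can then treat the differences as real differences in gene content, although linking one to surface tension will take an experiment.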